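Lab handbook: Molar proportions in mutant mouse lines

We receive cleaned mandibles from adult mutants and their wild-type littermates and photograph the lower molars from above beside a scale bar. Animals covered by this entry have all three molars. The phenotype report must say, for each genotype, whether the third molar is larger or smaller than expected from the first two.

1. Record each crown's maximum length and width twice, and multiply the averages to estimate area. Repeats reveal measurement error.

2. Keep a length sheet and an area sheet for exactly the same animals. Neither takes priority, since area is the inhibitory cascade's original variable while length may be less genetically linked to body size.

3. On both sheets, compute D = (M3 − 2M2 + M1)/M1 per mouse. One sheet is insufficient because a broad second molar or a narrow third can make D negative for area while it is positive for length.

4. Bootstrap 95% intervals for mean D within each genotype, comparing sexes before pooling, since mixed groups can obscure a departure.

5. Enter a direction for each measure. Score the tooth simply as large or small only if both intervals clear zero on the same side, so that the phenotype does not depend on which sheet was read.

6. Otherwise, inspect width ratios before blaming altered signaling, because crown shape may explain the difference. Reversal is little studied, so check every line without presuming it.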